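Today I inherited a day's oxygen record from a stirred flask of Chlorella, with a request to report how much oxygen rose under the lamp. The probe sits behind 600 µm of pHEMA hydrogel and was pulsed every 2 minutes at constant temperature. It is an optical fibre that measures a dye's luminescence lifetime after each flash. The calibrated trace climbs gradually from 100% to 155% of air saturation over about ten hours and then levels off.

Could the readings themselves have produced this climb? That can happen when platinum under thick pHEMA is repeatedly pulsed to reduce oxygen. Its current magnitude creeps upward even at constant oxygen, so the total number of pulses has to be limited. But my probe is read with light. There is no electrode reducing oxygen, so that source of drift is absent and I have no reason to thin out the readings. I will use the calibration as usual and report a rise of 55 percentage points of air saturation.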